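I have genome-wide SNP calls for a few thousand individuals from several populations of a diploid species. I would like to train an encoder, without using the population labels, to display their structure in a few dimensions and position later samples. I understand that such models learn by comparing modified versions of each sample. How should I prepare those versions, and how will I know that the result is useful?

Above all, introduce unmarked one-allele changes. For every version in every batch, sample a rate uniformly between 0 and 0.99 and alter each genotype with that probability. Replace either homozygote with the heterozygote, and replace a heterozygote with one of the two homozygotes, chosen evenly. Only then add masking, at a separately sampled rate from that range, and one-hot encode the three genotypes plus missing. Train versions of one individual to lie together, using other individuals as negatives.

It is tempting to rely on masking because everything left visible is true. For well-separated populations, however, expect something like four times as many errors on unseen samples, whether masking is moderate or extreme. Exact calls may make individuals too easy to recognize, although this has not been demonstrated.

Judge the model by predicting held-out population labels from the three nearest training samples. Sparse panels, weak structure or larger embeddings could change the gap, so try every combination of 0, 0.5 and 0.99 as the two upper limits, with several seeds apiece.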